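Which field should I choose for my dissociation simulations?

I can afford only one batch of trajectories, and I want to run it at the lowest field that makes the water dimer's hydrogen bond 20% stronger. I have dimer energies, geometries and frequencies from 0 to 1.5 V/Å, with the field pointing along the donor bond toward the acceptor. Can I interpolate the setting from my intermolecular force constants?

Choose the field from the binding energy, D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), with each monomer optimized and dipole-aligned in that same field. Find where D(F)/D(0) first reaches 1.20, if it does, and confirm with a calculation there.

Force constants measure the well's curvature rather than its depth, and contact lengths can stay flat while binding grows. Zero-field monomers would inflate D, making you choose too low a field.

A growing donor O–H red shift is qualitative support. Near 0.5 V/Å it can appear while binding slightly weakens, so let D decide.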